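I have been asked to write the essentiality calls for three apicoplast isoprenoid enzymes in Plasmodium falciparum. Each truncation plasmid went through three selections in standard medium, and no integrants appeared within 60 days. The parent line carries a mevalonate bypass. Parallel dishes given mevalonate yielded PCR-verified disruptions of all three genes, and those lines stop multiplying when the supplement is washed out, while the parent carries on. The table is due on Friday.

The first thing to check is whether anyone has seen parasites with a verified disruption stop proliferating. They have, for all three genes, in the washout.

Empty dishes mislead when they are the only evidence. A plasmid that integrates badly, or a locus that resists targeting, fails however often the selection is repeated. In a set with few essential genes, such failures can outnumber the real ones. If the standard-medium dishes were all I had, I would write "undetermined" and ask for conditional knockouts.

Here the same plasmids integrated at the same loci when mevalonate was present, so the constructs work and the loci are accessible. The mutants exist, and their growth depends on the bypass. The parent grows without the supplement, so the medium change alone does not explain the arrest.

The ordinary reading stands, and I need no further lines. I will enter all three as "Essential for asexual growth in standard medium", cite the genotyping and the washout, and send the table.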